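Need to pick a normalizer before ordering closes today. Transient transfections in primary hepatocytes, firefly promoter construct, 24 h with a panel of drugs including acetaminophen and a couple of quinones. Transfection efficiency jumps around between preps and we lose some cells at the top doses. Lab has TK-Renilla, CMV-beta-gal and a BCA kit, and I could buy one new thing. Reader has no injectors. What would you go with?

I'd use the TK-Renilla you already have and spend the purchase on a glow-type dual luciferase kit, such as Promega's Dual-Glo. A cotransfected reporter corrects for both transfection efficiency and cell loss, and the glow format is stable enough to pipette by hand. Avoid the standard flash Dual-Luciferase kit, which is awkward for whole plates without injectors.

Start at about 10:1 firefly to Renilla plasmid, with one transfection mix for all wells sharing a construct. Hepatocytes transfect poorly and TK is weak, so check that Renilla is at least tenfold above untransfected wells, and go to 5:1 if needed. Before reading, replace the drug medium with fresh medium, since quinones can absorb light or inhibit luciferases. Add an equal volume of firefly reagent, wait at least ten minutes and read in a white plate, then repeat with the Renilla reagent. Express each ratio relative to vehicle from the same prep.

BCA is the poorest choice here because it can't see transfection efficiency, and acetaminophen reduces the copper and gives false protein signal, as can hydroquinones. CMV-beta-gal is a possible fallback if Renilla is too dim, but CMV can respond to oxidative stress, and hepatocytes have endogenous activity that you'd need to subtract. Oxidants such as quinones may also inactivate beta-gal itself, which would inflate your ratios. Your doses may spare it, but before relying on it, check that activity holds up in lysate incubated with each drug, and relative to lacZ mRNA in treated cells. If dim Renilla is already a known problem in your preps, PGK-Renilla is usually brighter, provided you already have suitable dual reagents.

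TK isn't immune to drugs either, so always plot raw firefly and Renilla beside the ratio. If the ratio rises only because Renilla collapses, don't call it induction. I'd treat doses that cut Renilla by more than about half as uninterpretable, and run a promoterless or minimal-promoter firefly control through the same panel. On the first run, also add the top dose of each drug to a few untreated transfected wells just before the reagent. Any immediate drop reveals interference with the assay itself.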